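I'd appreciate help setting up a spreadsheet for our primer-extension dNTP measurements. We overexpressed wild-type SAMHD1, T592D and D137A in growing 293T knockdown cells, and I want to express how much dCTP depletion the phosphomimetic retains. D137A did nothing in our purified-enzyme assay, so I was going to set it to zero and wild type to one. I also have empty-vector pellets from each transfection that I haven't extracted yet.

Extract those pellets first, because empty vector should define zero. D137A is defective in regulation, and at high expression it can consume cellular dNTPs even though the isolated protein appears inert. Expect its dCTP to lie partway between vector and wild type. Your proposed scale would erase that activity by definition and exaggerate any gap between T592D and wild type.

Give each independent transfection a row, and enter R = (vector dCTP − mutant dCTP) / (vector dCTP − wild-type dCTP) for each mutant. Summarize the rows with a mean and confidence interval. T592D will probably be close to one. Treat D137A as another test sample, comparing it with both ends of the scale.

In the next round, include equally expressed D207N as the hydrolase-dead control, since its defect is in catalysis itself. Check that it scores about zero, and confirm the order by LC-MS/MS.

Partial depletion by D137A has not been a consistent finding across groups. Your vector pellets will let you check whether it happens in your hands.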